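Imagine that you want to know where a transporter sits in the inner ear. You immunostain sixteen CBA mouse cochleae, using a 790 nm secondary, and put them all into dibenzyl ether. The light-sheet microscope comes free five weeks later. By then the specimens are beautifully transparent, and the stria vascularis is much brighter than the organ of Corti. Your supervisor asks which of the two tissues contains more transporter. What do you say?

Answering "the stria" could mistake a storage artefact for expression. Beyond one to two weeks in dibenzyl ether, the stria itself starts fluorescing at 647 and especially 790 nm, sometimes outshining real labelling. A stable dye therefore tells you little about safe storage, and subtracting adjacent tissue leaves this local glow behind.

Repeat the experiment, clearing only enough for each session and imaging within a week. If cleared specimens must wait several weeks, clear in ethyl cinnamate instead. Include controls without primary antibody, and never rock the tubes, because that can rupture the organ of Corti.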